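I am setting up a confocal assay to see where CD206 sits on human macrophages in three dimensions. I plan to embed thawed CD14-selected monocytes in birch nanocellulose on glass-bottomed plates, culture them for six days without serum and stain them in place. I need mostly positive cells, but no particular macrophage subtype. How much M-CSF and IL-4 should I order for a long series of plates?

You may need only enough for controls. Phosphorylated nanocellulose makes roughly four in five monocytes CD206-positive without added cytokines, comparable to cytokine treatment on plastic. Ordering by stiffness alone would miss this, since equally stiff carboxylated and sulfated gels look less effective and unmodified gel gives no gain over plastic.

Start with autoclaved 0.5% gel carrying about 0.84 mmol/g phosphate. Mix 19 parts with one part 10× PBS, then 20 parts of that with one part concentrated cells, aiming for 2 million per mL. Culture 40–50 µL portions for six days under serum-free MammoCult containing 4 µg/mL heparin, feeding on day three.

Preparations may not all behave alike, so test yours with about three donors. Include untreated plastic and plastic given 50 ng/mL M-CSF initially and 20 ng/mL IL-4 on day three. Because depth affects confocal brightness, digest spare gels with cellulase and make this comparison by flow cytometry, within donors. If enough cells survive and CD206 clearly exceeds untreated plastic and nears the cytokine control, run your imaging series without cytokines.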